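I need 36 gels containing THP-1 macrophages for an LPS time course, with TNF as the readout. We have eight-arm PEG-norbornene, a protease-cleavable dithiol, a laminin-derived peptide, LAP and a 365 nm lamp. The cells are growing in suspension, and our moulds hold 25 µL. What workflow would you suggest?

Whenever a material is formed around living cells, ask what state they'll be in at that moment, since chemistry that spares an immature cell may harm its mature form. Here the gel forms through radicals, which is probably why THP-1 macrophages prepared on plastic can die where monocytes survive. You could misread the resulting low TNF as a weak response.

Cast monocytes, then differentiate. Use 5 million cells/mL in PBS with 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide and 2 mM LAP. Cure for two minutes at 10 mW/cm². Keep each gel in 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, then wash twice and add PMA-free medium before LPS.

Labs have had differing outcomes, so make extra gels to check CD11b and CD68, and survival on days 1, 3 and 7. Report TNF per viable cell.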